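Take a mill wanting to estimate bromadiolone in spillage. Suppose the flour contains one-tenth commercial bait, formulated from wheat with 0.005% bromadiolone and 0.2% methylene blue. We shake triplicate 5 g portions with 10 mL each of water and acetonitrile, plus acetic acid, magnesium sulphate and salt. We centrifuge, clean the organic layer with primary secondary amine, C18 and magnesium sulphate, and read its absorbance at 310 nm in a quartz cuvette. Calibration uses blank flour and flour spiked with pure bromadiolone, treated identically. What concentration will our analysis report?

Your mixture contains 5 mg/kg bromadiolone and 200 mg/kg methylene blue. With complete extraction, the 10 mL of acetonitrile would hold 2.5 µg/mL bromadiolone, or about 5 µM. Taking a rough absorption coefficient of 10,000 to 15,000 per molar per centimetre, that gives an absorbance of only about 0.06 at 310 nm.

The main concern is that the cuvette adds together everything absorbing at that wavelength. Methylene blue has a strong ultraviolet band near 290 nm, and its shoulder at 310 nm absorbs roughly as strongly, mole for mole, as bromadiolone. With about sixty times as many dye molecules, complete carry-through would give an absorbance of around 3 or 4. Only about 2% of the dye needs to survive to double your result.

Could the preparation remove more than 98%? Some dye will stick to the flour and C18, but this organic cation can enter wet acetonitrile as an ion pair on salting out. Primary secondary amine mainly removes acids, and C18 retains compounds weakly from acetonitrile, so removal that thorough is unlikely. Your calibration flour contains no dye and cannot correct for it.

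The amine sorbent may also remove some of the acidic bromadiolone. Identically treated spikes largely compensate for that loss, although the shallower calibration slope would magnify the dye's contribution.

I therefore expect a result well above the true 5 mg/kg, roughly tens to a few hundred mg/kg, and possibly beyond your calibration range. The exact figure depends on dye recovery and will mostly reflect methylene blue. You can check this by processing flour containing only 200 mg/kg dye and reading it at 310 nm and near 660 nm. To measure the bromadiolone itself, separate it by HPLC with fluorescence detection or use LC-MS/MS.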